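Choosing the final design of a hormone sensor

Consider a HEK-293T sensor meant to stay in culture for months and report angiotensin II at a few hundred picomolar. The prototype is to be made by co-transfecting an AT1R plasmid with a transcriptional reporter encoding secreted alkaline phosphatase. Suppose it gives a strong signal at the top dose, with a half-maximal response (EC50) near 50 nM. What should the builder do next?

Most people would first vary the ratio of the two plasmids. That changes reporter expression and fold induction, but its effect on EC50 is uncertain, so it cannot be counted on to bring this sensor into range.

The choice that matters most is how the receptor gene is delivered. In HEK-293T cells, transient co-transfection of AT1R and its reporter gives an EC50 over a hundred times higher than that of a selected pool with AT1R integrated. The pool reaches the subnanomolar concentrations that the prototype misses. A reading of 50 nM is therefore no reason to discard the design or add an amplifier circuit.

Integrate AT1R, for example by Sleeping Beauty transposition, and select with antibiotic for about ten days. Transfect the phosphatase reporter into the surviving pool, since the reporter can remain transient. There is no need to wait for clones, because the pool already shows nearly all the improvement. Run a full dose-response curve that includes a few hundred picomolar, and let the response there decide whether to amplify.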